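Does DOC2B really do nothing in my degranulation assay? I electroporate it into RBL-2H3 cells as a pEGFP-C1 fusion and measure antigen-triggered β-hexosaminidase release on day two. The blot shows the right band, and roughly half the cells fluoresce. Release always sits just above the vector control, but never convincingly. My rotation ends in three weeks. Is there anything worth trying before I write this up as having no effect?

Try a single day of G418 before the assay. Your nonfluorescent cells secrete into the same supernatant, hiding about half of any effect, and more replicates will not undo that dilution. Selection sounds too slow because stable lines take a week or more, but in electroporated RBL-2H3 cells, 24 hours can take you from half positive to nearly 90%.

1. Check that all plasmids have a mammalian neomycin-resistance cassette. Your pEGFP-C1 backbone does.
2. Electroporate about 6 million cells in 600 µl DMEM with 25–50 µg DNA, starting at 250 V and 950 µF. Prepare at least double your usual cells, since you may lose about half.
3. Allow 24 hours of recovery in complete medium without G418.
4. Give both DOC2B and vector cultures 0.6 mg/ml G418 for the next 24 hours. Identical treatment keeps drug effects out of the comparison.
5. At 48 hours, wash off dead cells, replate equal numbers of viable survivors, and sensitize with IgE. You can sensitize during selection if you pilot that overlap first.
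6. Stimulate, then divide supernatant activity by supernatant plus lysate activity. Include unstimulated wells for each construct.

On your first run, compare live EGFP-positive fractions with and without drug by flow cytometry, and count the survivors. If enrichment is weak, titrate G418 on electroporated cells over the same window. Blot equal amounts of lysate protein to confirm that the fusion band strengthens. Selected controls should still respond to antigen, with spontaneous release typically below 3%.

These checks matter because support for the method comes from one laboratory, one line and one dose. Expect about a tenth of survivors to remain negative, and probably more after a poor electroporation. Before reporting no effect, make sure a known enhancer such as Munc13-4 raises release under the same conditions.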